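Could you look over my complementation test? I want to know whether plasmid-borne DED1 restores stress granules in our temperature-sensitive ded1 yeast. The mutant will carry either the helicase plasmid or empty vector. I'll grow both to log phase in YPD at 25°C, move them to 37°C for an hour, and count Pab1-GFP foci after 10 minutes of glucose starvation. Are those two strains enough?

Add wild type carrying empty vector. Your hour of heating suppresses granules by itself, so even a fully complementing plasmid could appear to fail.

Give that control 0, 10 or 60 minutes at 37°C, and image it fed and after 10 and 30 minutes of starvation. Waiting longer may or may not help. Your benchmark is the unheated sample starved for 10 minutes, since granules are normally resolving by 30.

If induction stays poor after the hour, try 10 minutes in prewarmed 37°C medium. Check that heated wild type and the unheated mutant both make granules. Your allele may need longer to lose function, so confirm inactivation in the empty-vector mutant with a separate assay, such as polysome profiling.

Why would heat interfere? We don't know. Chaperones induced by heat might block assembly, but slower assembly or poorer recruitment of Pab1-GFP could also explain it.

You can proceed without settling that. Judge complementation only under a shift that inactivates the mutant helicase and leaves wild type responsive.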